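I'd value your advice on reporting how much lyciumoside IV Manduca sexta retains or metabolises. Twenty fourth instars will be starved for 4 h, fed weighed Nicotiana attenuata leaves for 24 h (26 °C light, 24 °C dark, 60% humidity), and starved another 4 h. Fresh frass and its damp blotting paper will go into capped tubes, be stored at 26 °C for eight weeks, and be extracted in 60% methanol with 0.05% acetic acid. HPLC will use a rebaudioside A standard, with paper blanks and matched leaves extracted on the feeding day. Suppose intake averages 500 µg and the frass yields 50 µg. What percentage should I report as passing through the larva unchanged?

I'll follow a molecule of lyciumoside IV from leaf to column. It is swallowed, spends a few hours in an alkaline midgut where it may lose a sugar or be absorbed, and otherwise leaves in a pellet. That is the moment I want to measure. Could it still be inside the larva at the end? Some could, but four hours of starvation should clear much of the gut, and the remainder could hardly explain a 450 µg shortfall.

Next, though, my molecule sits in a capped tube with damp paper at 26 °C. Around it are gut and leaf microbes, fungal spores and residual glycosidases, and nothing has dried, frozen or denatured them. Within hours to days the microbes are multiplying, and its glucose and rhamnose are food. It stays there for 56 days before the methanol arrives. If 400 µg had been excreted, a half-life of about 19 days would be enough to leave 50 µg. In warm, moist frass, I would expect loss that fast or faster to be quite plausible. The leaves were extracted immediately, so the loss does not cancel, and neither paper blanks nor rebaudioside A would reveal it.

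I also wonder whether my molecule entered as lyciumoside IV at all. These leaves contain abundant malonylated forms, which lose their malonyl groups in the alkaline gut. Unless intake includes them, they can inflate apparent passage considerably.

So I would report no percentage as passing unchanged. The 10% is only recovery after eight weeks of incubation, probably well below what was excreted, and the missing 90% cannot be assigned to larval retention or metabolism. I would collect frass every few hours, extract it immediately or freeze it at −80 °C, check recovery with spiked frass, and count malonylated precursors in the intake. Separating retention from metabolism also requires analysing the larvae.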